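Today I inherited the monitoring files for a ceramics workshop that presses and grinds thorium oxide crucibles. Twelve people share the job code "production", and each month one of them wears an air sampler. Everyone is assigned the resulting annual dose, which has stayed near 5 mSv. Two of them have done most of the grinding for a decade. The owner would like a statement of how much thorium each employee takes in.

Insoluble thorium stays in the lungs for years and slowly passes into blood and urine, so each person carries a record of their own intake. I need that record for the grinders, because a shared air average could understate their exposure severalfold.

After checking that the expected signals exceed detection limits and dietary background, I will arrange repeated 24-hour urine ICP-MS and subtract the level in unexposed controls. The current ICRP model will give me the excretion expected from 1 Bq/day over ten years, using Type S absorption, nose breathing and our measured particle size. Dividing net excretion by that value gives intake in Bq/day, which I can compare with the same decade's air records.

Fired oxide may dissolve more slowly than assumed, making urine understate intake. I will vary that assumption and seek lung counts too. Refined thorium may be out of equilibrium, so both lung and filter counts need its actual decay product ratios.

Everyone stays on air sampling, but I will sample the grinders individually and verify coarse dust collection, filter self-absorption and workload. A persistent gap means reassessing their intakes.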